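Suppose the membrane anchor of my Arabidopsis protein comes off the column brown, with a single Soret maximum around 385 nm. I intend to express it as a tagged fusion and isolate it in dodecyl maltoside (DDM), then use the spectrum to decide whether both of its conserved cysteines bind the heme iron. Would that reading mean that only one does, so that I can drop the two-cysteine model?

I should purify one lot of membranes by two recipes before dropping anything. A 385 nm peak would describe the heme in that preparation without excluding a two-thiolate site. Human transferrin receptor 1–100, as a maltose-binding protein fusion, peaks there after a DDM purification, although a Triton X-100 recipe reveals the two-thiolate pair near 370 and 450 nm. Whether my plant anchor does the same is what I need to find out.

I'll solubilize one half in 2% DDM and continue at 0.2%. Alongside it, the other half will go into 1% Triton and continue at 0.1%, from a fresh stock refrigerated in the dark to limit peroxides. Neither sample can contain imidazole, which pushes cysteine off the iron. Each gets a matched buffer blank.

Matching shapes would let me carry on in either detergent, with no spectral support for two thiolates. Different shapes call for a repeat, adding a portion at 1% then 0.1% DDM to separate detergent type from amount. If one recipe alone keeps producing the pair, I'll adopt it unchanged for wild type and cysteine mutants, and show both wild-type spectra.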